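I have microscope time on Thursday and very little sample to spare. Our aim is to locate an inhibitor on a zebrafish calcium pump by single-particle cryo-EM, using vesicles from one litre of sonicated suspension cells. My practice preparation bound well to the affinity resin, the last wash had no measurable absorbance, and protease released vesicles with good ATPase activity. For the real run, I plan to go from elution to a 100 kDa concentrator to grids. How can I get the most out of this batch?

A blank final wash shows that little was still rinsing off, but it says nothing about the protease you added afterwards or whatever came free with the vesicles. Such small material probably explains why affinity eluates can image badly enough to stall processing. A 100 kDa membrane will not reliably clear it, because anything larger stays with your sample.

Scarce as the batch is, plan on one sizing run.

On Wednesday, equilibrate a Superose 6 Increase 10/300 at 4 °C with elution buffer. On Thursday, reserve a little eluate, concentrate the remainder to 0.5 ml, spin for 2 minutes at 10,000g and inject. Collect the excluded peak at around 8.5–9 ml, which holds the vesicles, now separated from whatever could enter the beads. Reduce it to about 30 µl, add your inhibitor and vitrify promptly.

The gain in contrast and distribution can be large, but experience is narrow and losses are unknown. Track recovery, save the later fractions, and screen the reserved eluate alongside at equal vesicle concentration and comparable ice thickness.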